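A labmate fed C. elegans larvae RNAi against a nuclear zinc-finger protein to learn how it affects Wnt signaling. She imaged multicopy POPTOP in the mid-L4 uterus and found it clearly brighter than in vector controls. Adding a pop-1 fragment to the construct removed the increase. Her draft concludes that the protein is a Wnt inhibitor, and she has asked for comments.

The conclusion is premature. Uterine POPTOP can brighten when nuclear POP-1 builds up, and her reasoning would make the activator LIT-1 an inhibitor, since its loss boosts the signal two- to threefold. Requiring POP-1 fits either interpretation.

She should measure nuclear GFP::POP-1 in the uterus and score seam cells in progeny of treated mothers. More POP-1 and fewer than the usual 16 cells per side would point toward a protein that supports signaling. Until then, she should write only that knockdown raises the reporter. Because findings vary across labs, she should also run a late-shifted temperature-sensitive lit-1 control.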